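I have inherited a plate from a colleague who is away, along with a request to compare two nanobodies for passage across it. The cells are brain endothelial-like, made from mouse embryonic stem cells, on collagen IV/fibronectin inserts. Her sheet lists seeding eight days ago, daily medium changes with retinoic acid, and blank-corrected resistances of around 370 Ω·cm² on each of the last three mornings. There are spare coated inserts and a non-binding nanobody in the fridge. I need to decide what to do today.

Most people would check the resistance and dose straight away, and I think that is right here. I would hold off if these mouse cells had been seeded only two or three days ago. They tighten over about a week, and leakage through a young monolayer could hide any difference between the nanobodies. But this is day 8, the feeding has been kept up, and the readings have levelled off where I would expect. Further waiting gains me nothing.

So I will take a fresh reading and use inserts at or above 300 Ω·cm². That cutoff comes from work with antibodies, and nanobodies are smaller, so I will rely on the non-binding one to show me the background passage at this size.

I will dose from above, sample from below over time and run the spare inserts as blanks. Dividing the accumulation rate by area and donor concentration gives me Papp, and 1/Pe = 1/Papp − 1/Pblank corrects for the filter. Then I can compare each candidate with the control.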